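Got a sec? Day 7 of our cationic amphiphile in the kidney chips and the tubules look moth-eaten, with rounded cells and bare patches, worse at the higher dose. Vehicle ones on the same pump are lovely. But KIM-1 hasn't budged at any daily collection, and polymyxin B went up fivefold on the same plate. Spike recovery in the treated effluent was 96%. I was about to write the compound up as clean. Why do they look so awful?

They most likely look awful because the compound is toxic and KIM-1 is missing it, so don't write it up as clean. Dose-dependent cell loss beside healthy vehicle chips outweighs a flat KIM-1. Cells have to express KIM-1 and actively shed it, and some compounds kill them without raising it, for reasons that aren't settled. Your controls show only that the ELISA works and the chips report polymyxin-type injury.

For the damage itself, I'd consider these explanations, in order:

- Lysosomal injury with phospholipidosis is the classic one, as cationic amphiphiles accumulate in lysosomes over days. Look for vacuoles, and stain with LysoTracker and a phospholipidosis dye such as LipidTOX, using about 10 µM amiodarone as a control.

- Mitochondrial or direct membrane damage is next. An early fall in TMRM signal suggests mitochondria, while LDH release within hours suggests a detergent effect.

- Cells may be detaching while still alive. Spin down the effluent and check their viability, and replate them if there are enough.

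Cell loss could also be hiding a KIM-1 rise, since fewer cells shedding more each can give a flat total. Normalise to cell number or covered area.

Today, photograph every chip, run LDH on fresh effluent, and measure death directly at every dose and in both controls. Perfuse 2 µM calcein AM, 4 µM ethidium homodimer-1 and 50 µM Hoechst 33342 at 5 µL/min for 20 minutes, then incubate for 10 minutes at 37 °C. Count dead cells and total nuclei in at least three random regions per tubule, treating chips as the replicates. Fix other chips for ZO-1, cleaved caspase-3 and LAMP1. Try NGAL or clusterin on the stored collections, but don't trust LDH from samples kept at -20. Check the dosing medium for precipitate or a pH shift too.

For the repeat, add two lower doses and assess days 1, 3, 5 and 7, with cell count or ATP as the main endpoint. Vacuoles appearing before cell loss would support the lysosomal explanation. Measure compound in inlet medium, effluent and cell lysate by LC-MS/MS, with a cell-free chip for comparison, because these compounds both stick to PDMS and tubing and accumulate in cells. Yours may be more potent than it looks. If chips are short, work out the mechanism in plates, but confirm any safe dose in chips, since short plate assays can miss slow injury.

If the counts confirm it, I'd report dose-dependent tubular injury by day 7 without a KIM-1 rise, with mechanism and margin over expected exposure still to be established.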